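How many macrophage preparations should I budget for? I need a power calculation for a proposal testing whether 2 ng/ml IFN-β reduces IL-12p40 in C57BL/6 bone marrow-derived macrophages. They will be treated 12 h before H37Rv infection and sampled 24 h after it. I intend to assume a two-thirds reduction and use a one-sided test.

Fix the assumed effect first, because your test points the wrong way. That reduction belongs to IFN-β added at infection. Treating 8 or 12 h early boosts IL-12p40, and TNF-α more modestly, despite raising IL-10 too. No sample size rescues that mistake.

Pilot additions at 12, 8 and 0 h before a shared infection, with matched medium handling and infected vehicle controls. Estimate each schedule's effect and scatter from the 24 h cytokines across independent preparations. Then power the comparisons separately, budgeting for an increase in your pretreated arm.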